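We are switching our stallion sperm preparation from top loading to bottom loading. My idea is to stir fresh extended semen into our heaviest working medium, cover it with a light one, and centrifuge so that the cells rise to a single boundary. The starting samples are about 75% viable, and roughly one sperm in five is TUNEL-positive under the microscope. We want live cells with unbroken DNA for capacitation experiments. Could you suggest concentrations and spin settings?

Dead and DNA-fragmented stallion sperm tend to be denser than intact ones, yet both are lighter than 40% iodixanol. If you load in 40% under 20%, both should therefore rise to the same boundary. Reversing their direction of travel will not sort them. Suspend them instead at about 30% (1.163 g/ml), where most good cells rise and damaged cells sink.

Prepare 40% from two parts 60% stock and one part isotonic buffer, and reverse that ratio for 20%. Extend gel-free semen 1:1, then combine it with an equal volume of stock. Pipette 2 ml of 40% into a 15 ml tube, follow with 2 ml of your sample, and finish with 2 ml of 20%. Run at room temperature for 20 minutes at 1,000 × g.

Aspirate the largely malformed surface cells, then keep the 20%/30% interface. The bottom layer only catches the rejects.

Support for these densities comes from few horses, so compare TUNEL, viability, motility and morphology across all bands and the input before starting capacitation work. The lowest band should show the most DNA damage.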